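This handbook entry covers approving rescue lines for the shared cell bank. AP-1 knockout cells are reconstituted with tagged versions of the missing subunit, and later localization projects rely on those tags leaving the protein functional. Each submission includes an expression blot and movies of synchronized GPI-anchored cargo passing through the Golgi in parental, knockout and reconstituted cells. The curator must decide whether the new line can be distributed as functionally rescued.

1. Do not approve a line on normal Golgi emptying alone. Even an unrescued knockout can pass, because microtubule-dependent tubules remove cargo apparently unsorted.
2. Test all three lines with and without 10 µM nocodazole, maintained from four hours before release. This suppresses the bypass and is the decisive comparison.
3. Confirm dispersed stacks and continuing parental export, so that general drug damage is not mistaken for failed rescue.
4. Image for two hours, mask every stack with a Golgi marker, and time arrival separately, because slow filling can resemble slow emptying.
5. Fit F(t) = A·exp(−t/τ) + C from the peak and divide each τ by the matching parental value. In nocodazole, expect the knockout to take up to roughly twice as long. If it shows no delay, the assay cannot certify rescue.
6. With microtubules intact, co-release VSVG and look for shared tubules, which suggest persistent missorting. Evidence for this readout is limited, so score both reference lines alongside.
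7. Approve lines that reproducibly regain parental kinetics and carriers. Record the conditions, because nocodazole tests only microtubule-independent export.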